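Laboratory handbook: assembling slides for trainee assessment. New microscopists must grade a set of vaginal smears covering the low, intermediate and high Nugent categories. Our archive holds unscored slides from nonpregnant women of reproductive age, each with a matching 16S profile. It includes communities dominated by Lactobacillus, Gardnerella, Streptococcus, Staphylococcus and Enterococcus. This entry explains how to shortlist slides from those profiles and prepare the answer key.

Shortlist Staphylococcus- and Enterococcus-dominated specimens as probable 0–3 slides, and write the key only from actual readings.

1. Match taxon names to VALENCIA's fixed centroids, so that subtype labels stay stable as the archive grows.
2. Compute θ = Σpq / (Σp² + Σq² − Σpq) from specimen proportions p and centroid proportions q. Take the highest value, reviewing poor or nearly tied matches because their labels are uncertain.
3. File each IV-C subtype separately, because the group as a whole gives mixed scores.
4. Do not rely on C2 (Enterococcus) or C4 (Staphylococcus) to fill the intermediate places. Four points for absent lactobacilli and none for cocci suggests 4–6, yet these slides most often read 0–3. A calculated key could fail a trainee who read correctly.
5. Obtain blinded expert scores and tabulate them by subtype, counting donors as well as slides. The expectation rests on limited evidence, and some slides score higher.
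6. Recheck surprising slides, recording rods and cocci separately, since other Gram-positive cells might be mistaken for lactobacilli.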